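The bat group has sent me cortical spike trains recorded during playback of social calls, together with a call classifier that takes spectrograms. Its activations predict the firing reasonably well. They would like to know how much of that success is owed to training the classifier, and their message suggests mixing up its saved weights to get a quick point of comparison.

These scores arise by passing a spectrogram through layers and regressing spikes on whatever survives, so even an untrained network can predict well. Mixing up learned weights may let less of each call through, flattering the trained model. I'll make my comparison from the classifier's default initialization instead, over several seeds, with its usual fixed preprocessing and none of its saved weights or normalization statistics. Its first layers ought to predict about as well as the input spectrogram under the same regression and lags. If they do, I'll send back trained minus initialized. If they are far worse, I'll debug the control first.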